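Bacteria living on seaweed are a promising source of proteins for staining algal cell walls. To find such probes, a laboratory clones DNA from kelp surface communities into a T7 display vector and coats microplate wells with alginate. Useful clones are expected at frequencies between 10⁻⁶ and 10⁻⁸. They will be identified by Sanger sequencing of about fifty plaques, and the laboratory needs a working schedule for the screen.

Plan eight rounds of panning, and do not treat empty early screens as failure. Net enrichment on immobilized glycans can be as modest as 10- to 15-fold per round, despite multivalent display. After the conventional three, even a clone starting at 10⁻⁶ remains well below 1%, and fifty plaques will usually miss it.

To adapt the schedule, convert each clone fraction f to odds, f/(1−f), and use n = log(target odds / starting odds) / log(E), with E the enrichment including amplification. A 10% target requires about five rounds from 10⁻⁶ and six or seven from 10⁻⁸. The assumed E has a narrow basis and may differ for alginate. Calibrate it by seeding insertless phage with a known binder at these frequencies and monitoring successive rounds by plaque PCR.

Begin with about 3,000 copies of each clone, elute with competing sugar, and retain every pool. Sequence recurring inserts and verify the purified proteins in a multivalent binding assay. Expect few distinct survivors. A higher measured E or a deep-sequencing readout may justify stopping sooner.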